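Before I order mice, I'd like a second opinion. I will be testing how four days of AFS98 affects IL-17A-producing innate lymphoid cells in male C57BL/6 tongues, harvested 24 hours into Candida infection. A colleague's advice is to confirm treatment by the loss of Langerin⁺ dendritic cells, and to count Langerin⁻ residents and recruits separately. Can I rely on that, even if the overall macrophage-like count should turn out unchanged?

Yes. Blockade of that length depletes Langerin⁺ dendritic cells in infected tongues, so their loss is the right evidence that treatment worked. Langerin⁻ macrophage-like cells, monocytes and neutrophils show no clear decline, and steady numbers there are no reason to raise the dose.

Measure absolute numbers against infected, isotype-treated males, because Candida alone reduces the Langerin⁺ population. Resolve live CD45⁺CD11c⁺MHCII⁺ cells on Langerin and CD11b, then score Langerin⁻ cells as residents if they lack Ly6C and CCR2, or recruits if they carry both. That resident figure is an estimate, since recruits can lose both markers, so order enough mice for uninfected groups with and without antibody.

These counts tell you which cells are missing, but not whether the survivors function. Expect fewer IL-17A-producing innate lymphoid cells, probably through loss of dendritic cell IL-1β, IL-6 and IL-23. Attributing that to these cells alone takes a Langerin-specific method.

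Adopt your colleague's plan. Report broad depletion if residents drop as well, and depletion selective within the gate if they stay level.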